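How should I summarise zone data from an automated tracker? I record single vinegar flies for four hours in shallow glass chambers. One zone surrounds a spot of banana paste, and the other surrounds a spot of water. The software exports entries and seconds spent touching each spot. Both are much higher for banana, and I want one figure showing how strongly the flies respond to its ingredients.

That figure needs another comparison. Your tracker also counts investigation of a moist lump, and flies can spend far longer at non-nutritive agar than at water, sometimes about as long as at food.

Load some chambers with banana and plain agar, and others with agar and water. Match volumes, randomise zones and confirm that the agar stays raised throughout. Plot banana-to-agar ratios for entries and contact time, with confidence intervals and each chamber's fly as one replicate. Show agar versus water separately, since it reveals whether the blank itself draws flies on glass as it can on leaves.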